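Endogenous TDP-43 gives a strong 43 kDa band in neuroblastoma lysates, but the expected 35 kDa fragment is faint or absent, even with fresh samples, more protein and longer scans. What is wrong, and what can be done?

Suspect the antibody first, especially if it is Proteintech 10782-2-AP, which can show full-length protein well yet miss the basal fragment. Healthy cells also contain very little of this largely caspase-generated product. For a positive control, treat a well with 1 µM staurosporine for 4 to 6 hours, collect both floating and attached cells, and run it beside untreated cells. Prepare each in your usual buffer and directly in SDS buffer, then work through these possibilities.

1. The antibody misses the fragment. Try mouse monoclonal Abcam ab57105 at 1:1,000 overnight at 4°C, with an anti-mouse secondary. Results vary between labs, so compare it with your current antibody on the same untreated lysate. TDP-35 also lacks roughly the first 90 residues, so an antibody against the extreme N-terminus cannot see it. A C-terminal antibody such as Proteintech 12892-1-AP is another option.

2. Basal cleavage is low. If the band appears only after staurosporine, your assay detects abundant fragment but may still miss basal amounts. Keep that lysate as a positive control, and confirm the band is caspase dependent by pretreating with 20 to 50 µM Z-VAD-FMK. PARP cleavage will show that the staurosporine worked.

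3. The fragment is being discarded with the pellet. C-terminal fragments aggregate readily, so suspect this if the SDS lysate gives a stronger band. Switch to lysing in 2% SDS with sonication, or extract the washed RIPA pellet in 7 M urea, 2 M thiourea and 4% CHAPS. Don't heat urea samples, as this carbamylates proteins.

4. The full-length band is masking it. If you see a shoulder or glow beneath 43 kDa, load 20 to 30 µg on a 12% gel and run it further. Measure full-length protein from a separate, unsaturated exposure.

More protein and longer scans are unlikely to help now, since they also raise background. If untreated cells remain negative with both antibodies while the control works, report the fragment as below the detection limit and study induced cleavage instead. Keep protease inhibitors in the buffer and work quickly, because a band that appears only after slow handling may have formed in the tube.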